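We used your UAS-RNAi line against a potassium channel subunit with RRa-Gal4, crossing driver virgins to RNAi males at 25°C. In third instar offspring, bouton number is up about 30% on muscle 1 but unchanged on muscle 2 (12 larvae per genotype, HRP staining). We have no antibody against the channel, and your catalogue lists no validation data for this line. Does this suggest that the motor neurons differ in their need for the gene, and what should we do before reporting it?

Not yet, because the driver could explain the difference. Your larvae have one copy of RRa-Gal4, which by third instar may target aCC (muscle 1's Ib input) but barely RP2 (Is to both muscles). Muscle 2's Ib neuron isn't targeted, so that muscle may have had almost no knockdown.

Before reporting it:

1. Check RP2 with a GFP reporter in your genotype, since this dosage effect varies between labs. If it's faint or absent, repeat with RRa from both parents and confirm labeling.
2. Recount Ib and Is separately, using anti-Dlg (stronger at Ib).
3. Repeat with a broad motor neuron driver such as OK371-Gal4 to compare the two Ib terminals.
4. Confirm with a nonoverlapping hairpin or a mutant, since this line is unvalidated.
5. Check knockdown by qPCR on larval CNS using a pan-neuronal driver.
6. Include driver-only controls with matching copy number and RNAi-only controls, score blind, normalize to muscle area and treat each larva as one replicate.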